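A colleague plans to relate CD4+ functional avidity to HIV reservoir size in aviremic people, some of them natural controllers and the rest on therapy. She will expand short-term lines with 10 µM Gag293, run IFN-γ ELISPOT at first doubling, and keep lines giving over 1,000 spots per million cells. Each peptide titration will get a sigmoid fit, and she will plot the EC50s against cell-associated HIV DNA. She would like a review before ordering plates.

Titrate every line down to background, and record the lowest concentration that gives at least twice background next to its EC50. With lines prepared this way, expect both groups to have EC50s around 1.5 µM. Yet roughly two thirds of controller lines keep responding at 50 nM or less, which lines from treated patients rarely do. The likely explanation is a minority of cells with high TCR avidity, outnumbered by the lower-avidity cells that set the midpoint. A reservoir plot built on EC50 alone would leave out a real difference between her donors.

I would amend the plan as follows.

1. Run serial dilutions from 4 µM to about 10 pM. Every line should reach background before the last dilution. If one is still positive there, extend the series.
2. Give each line several no-peptide wells, and confirm that backgrounds are comparable between groups, since they set the threshold for a positive well.
3. Fit EC50 as planned, read off the lowest positive concentration, and compare both between groups.
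4. Account for response size. Lines with bigger high-dose responses stay positive further down the series, and controller lines give bigger responses, so a lower endpoint does not by itself prove higher avidity. At each dose, calculate (spots − background) / (top response − background), using that line's own values.
5. Compare these scaled curves across all lines in each group, paying most attention to the low doses.

The last comparison decides what goes into the reservoir analysis. If controller curves still sit higher at low doses, she should report that tail and examine it against HIV DNA alongside EC50. If the scaled curves overlap, she should keep EC50 as her avidity variable and treat response size as a separate one.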